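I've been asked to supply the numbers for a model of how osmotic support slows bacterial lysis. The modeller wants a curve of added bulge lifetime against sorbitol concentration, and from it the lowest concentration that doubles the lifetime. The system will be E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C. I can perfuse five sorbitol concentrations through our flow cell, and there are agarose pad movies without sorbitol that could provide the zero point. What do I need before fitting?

Most people would put the pad lifetime, about three minutes, at zero and fit through the perfused points. That would make the first step of my curve a change of apparatus as well as a change of concentration. Under these very conditions, bulges survive longer on average in a perfusion device with nothing protective added. Every delay would include the device's contribution, and a weak dose could appear to double the lifetime when it doesn't. The model would inherit both errors.

So the zero has to come from the flow cell, and I'll work in this order.

1. I'll add a sixth condition with no sorbitol. It gets the same device, flow rate, cephalexin and medium switch as the other five.

2. I'll time bulges from appearance to rupture, using one scoring rule throughout.

3. I'll try logging detachment as a distinct outcome. Flow tears some bulges free, and they can sit intact without growing, which is the likely source of the longer lifetimes. How long a loose bulge survives is a different quantity from how long its cell survives, and the modeller should be able to tell them apart. I'll note separation times and give the detached fraction at each concentration.

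4. I'll calculate added lifetime as L(c) − L(0), where L(c) is the mean at concentration c and L(0) is the flow-only mean. The doubling concentration is where L(c)/L(0) reaches two.

Could I skip the sixth condition by dropping detached bulges and keeping the pad zero? It isn't established that this brings the two setups into agreement, so no.

I still expect real protection, since perfusion with enough sorbitol typically holds off rupture for tens of minutes, although the cells burst eventually. The curve I hand over will be anchored to the sorbitol-free flow cell.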